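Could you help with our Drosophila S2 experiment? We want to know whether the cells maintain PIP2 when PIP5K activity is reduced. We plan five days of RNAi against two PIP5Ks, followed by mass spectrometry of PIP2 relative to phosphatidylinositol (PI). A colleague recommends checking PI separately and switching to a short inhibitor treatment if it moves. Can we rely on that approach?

What catches my eye is five days of interference in the pathway that contains your denominator. In human MCF10A cells, double PIP5K knockdown lowers measured PI without significantly affecting viability, and fly cells could conceivably do likewise. Without the check, equal losses of PI and PIP2 per cell would pass for perfect maintenance.

Brief inhibition is a usable fallback, but I wouldn't assume it outperforms RNAi. CRT349 and CRT630 can lower PIP2 with PI steady in MCF10A cells. You would need to establish their activity and doses in yours.

Start with three or more matched RNAi experiments, correcting PI against its internal standard only. Keep PIP2/PI if the confidence interval for the PI change excludes anything that would overturn your interpretation. Otherwise, see whether protein normalization is precise enough.

If both fail, call the RNAi result undetermined and run 30-minute dose series of both compounds against vehicle. Measure PI throughout, since 30 µM CRT630 raises it in the human cells. Base your answer on doses where PI holds and the compounds agree.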